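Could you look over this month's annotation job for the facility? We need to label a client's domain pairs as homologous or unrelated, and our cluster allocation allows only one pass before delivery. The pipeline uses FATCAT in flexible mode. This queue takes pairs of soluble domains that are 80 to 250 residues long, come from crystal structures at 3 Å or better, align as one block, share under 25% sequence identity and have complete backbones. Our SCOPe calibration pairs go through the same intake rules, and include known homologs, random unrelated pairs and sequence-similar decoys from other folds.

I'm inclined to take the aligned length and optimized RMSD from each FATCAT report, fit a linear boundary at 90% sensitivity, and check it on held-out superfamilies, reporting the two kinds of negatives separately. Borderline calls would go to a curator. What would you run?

Your intake rules remove the most obvious hazard. Flexible alignment can make unrelated domains look similar by introducing twists, but a one-block alignment has none, so its RMSD describes an ordinary rigid superposition. Coordinate errors of a few tenths of an ångström are small beside the 2 to 4 Å expected between remote homologs, and complete backbones prevent missing residues from shortening alignments. Because the calibration pairs pass the same filters, they should be reasonably comparable to the client's.

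Domain size is harder to dismiss. Two homologous 85-residue domains might align over 70 residues at 3 Å. Two unrelated 240-residue domains could match 70 to 100 residues at a similar RMSD simply by sharing a few helices packed against a sheet. Your two features would barely distinguish those cases, although the first alignment covers over 80% of each domain and the second only 30 to 40%. Reaching 90% sensitivity could therefore pull the boundary low enough to admit large unrelated pairs, while concentrating the misses among small homologs. I am fairly confident of that direction, though the cost depends on the client's size distribution.

Holding out superfamilies deals with leakage between close relatives, and reporting the negatives separately stops easy random pairs from hiding failures on decoys. Neither supplies the missing size information, and a curator would not see errors that fall well beyond the boundary. Fortunately, both domain lengths are already in each report, so using them costs no cluster time.

I would run the single FATCAT pass as planned and add coverage, defined as aligned length divided by the geometric mean of the two domain lengths, to the linear fit. Fix the 90% sensitivity threshold on the training superfamilies, evaluate on the held-out ones as you proposed, and send the borderline calls to the curator.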